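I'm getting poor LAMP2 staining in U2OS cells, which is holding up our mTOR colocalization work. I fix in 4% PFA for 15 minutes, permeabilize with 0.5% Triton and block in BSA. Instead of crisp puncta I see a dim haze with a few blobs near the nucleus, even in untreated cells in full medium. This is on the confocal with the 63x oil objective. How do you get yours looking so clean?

The likeliest culprit is the 0.5% Triton, which extracts lysosomal membranes and can take LAMP2 with them. I'd switch to saponin:

- Keep your 15 minute fixation in 4% PFA, then wash in PBS.
- Block and permeabilize for 30 minutes in PBS with 0.1% saponin and 3% BSA.
- Incubate with primaries overnight at 4°C. Mouse anti-LAMP2 clone H4B4 and rabbit anti-mTOR clone 7C10 are a standard pair, and 1:200 is a reasonable start for each.
- Apply cross-adsorbed secondaries at 1:500 for an hour. Keep saponin in the antibody solutions and intervening washes, because its effect is reversible.

For a quick diagnosis, compare this with your current method and with 0.1% Triton for 5 minutes, using identical imaging settings. Judge both channels, since mTOR may look better with brief Triton. If neither works, try methanol fixation for 5 to 10 minutes at -20°C.

If everything stays dim, check that your antibody recognizes human LAMP2, since common clones are species specific, then titrate it and try fresh PFA. A secondary-only coverslip will show whether the haze is background.

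Image at about 1 Airy unit with 70 to 100 nm pixels. Some perinuclear clustering is normal, but you should also resolve peripheral puncta. Once you do, 50 minutes of amino acid starvation followed by 10 minutes of refeeding makes a good control for mTOR recruitment.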